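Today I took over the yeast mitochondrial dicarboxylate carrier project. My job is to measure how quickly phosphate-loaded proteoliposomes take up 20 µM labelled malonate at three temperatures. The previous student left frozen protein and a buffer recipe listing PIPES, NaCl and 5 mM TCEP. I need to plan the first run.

The natural move is to follow the recipe, but I might see almost nothing above background. TCEP carries three carboxylates, and being bulkier than malonate does not rule out binding. Any millimolar additive sharing my substrate's binding groups counts as an inhibitor until tested. The precedent is only one bacterial transporter, so I will check this carrier directly. At matched pH and salts, with protein-free blanks, I will compare no reductant, 0.5 and 5 mM TCEP, and 5 mM β-mercaptoethanol. I will keep a reductant only if it is needed and leaves the initial rate intact.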